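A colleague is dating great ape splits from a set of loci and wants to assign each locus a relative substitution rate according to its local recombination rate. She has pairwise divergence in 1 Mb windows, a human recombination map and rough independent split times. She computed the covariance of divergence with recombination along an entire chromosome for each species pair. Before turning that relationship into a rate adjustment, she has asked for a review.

Pooling every window is customary, but fast-evolving, highly recombining ends can point the adjustment the wrong way for interior loci. Removing them can reverse the relationship: covariance becomes negative and falls with split time, suggesting that purifying selection slows substitution where interior recombination is higher.

She should recompute each covariance in the middle half, try neighboring cutoffs, and plot it against split time. Half the slope estimates the covariance of substitution rate with recombination. Interior loci need the interior estimate. Findings differ between labs, so she should verify the sign on every chromosome she uses.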